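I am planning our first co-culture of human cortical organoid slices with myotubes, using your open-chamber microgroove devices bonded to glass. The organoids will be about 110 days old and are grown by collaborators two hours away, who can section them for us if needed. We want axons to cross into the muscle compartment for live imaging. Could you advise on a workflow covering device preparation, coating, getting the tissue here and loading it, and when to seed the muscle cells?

I'd ship the organoids intact, slice them on loading day, and add muscle once axons are entering the grooves. At this age, slices kept floating for days can fail to attach to coated glass. These are starting conditions to check against your device's instructions.

- Prepare devices two days ahead. Sterilise with 70% ethanol, rinse thoroughly with water, and check that the grooves are bubble-free. Keep them wet afterwards.
- Coat with 0.1 mg/mL poly-D-lysine overnight, rinse three times, then add 20 µg/mL laminin for two hours at 37°C. Use dilute Matrigel on the muscle side.
- Transport organoids in full tubes of Hibernate or HEPES-buffered medium, insulated at room temperature, and rest them overnight. If you lack a vibratome, have your collaborators slice and deliver for loading the same day. The tolerable delay is uncertain, so test anything longer against fresh slices.
- Cut 200 to 300 µm slices, recover for 1 to 3 hours, and place them within about 0.5 mm of the grooves. The necrotic core often drops out, leaving a usable ring. Allow one to two hours in minimal medium, humidified, then top up gently. Half-change every two to three days.
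- Seed myoblasts when axons enter the grooves, often after one to two weeks, and differentiate near confluence for five to seven days. Seeding earlier risks myotubes detaching before axons arrive.

Keep the medium slightly higher on the slice side to limit muscle medium flowing back, and label neurons with AAV-hSyn-GFP two weeks before imaging, either in intact organoids or after attachment.

Cortical neurons don't normally innervate muscle directly, so include a spinal organoid if you want functional neuromuscular junctions.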